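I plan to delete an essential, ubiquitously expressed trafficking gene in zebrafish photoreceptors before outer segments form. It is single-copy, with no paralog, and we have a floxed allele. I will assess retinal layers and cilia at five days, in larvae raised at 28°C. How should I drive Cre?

**Best answer:** The usual fish worry is compensation by a duplicate, but your gene has none.

Think instead about relying on one regulatory element to single out a cell type. These often work in cells nobody examined, whose responses are then ascribed to the target. In newborn gerbil ears, a supposedly neuronal promoter can also label hair cells, possibly because of high vector dose. For you, deletion in the adjacent pigment epithelium could make photoreceptors seem to need the gene for layering.

In mice, the right choice is the 219-kb BAC-Crx-Cre. The 12-kb version also hits pigment epithelium and brain, and removing both cytosolic HSP90s with it causes whorls and stunting. The BAC version preserves layers and growth yet still blocks outer segments.

Fish may differ, so treat a large crx BAC as a candidate. Cross each founder to a ubiquitous Cre reporter, examine sections including bipolar cells and brain, and keep a line that marks photoreceptors early and spares the epithelium.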